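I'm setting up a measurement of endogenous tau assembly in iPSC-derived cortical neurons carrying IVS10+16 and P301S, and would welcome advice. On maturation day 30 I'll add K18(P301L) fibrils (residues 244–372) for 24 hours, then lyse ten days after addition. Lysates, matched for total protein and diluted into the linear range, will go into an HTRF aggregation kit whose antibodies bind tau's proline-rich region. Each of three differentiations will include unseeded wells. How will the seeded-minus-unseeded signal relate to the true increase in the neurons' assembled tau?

Let's start with what makes the light. HTRF needs donor and acceptor antibodies within roughly ten nanometres of each other. In the usual aggregation format they recognise the same epitope, so a monomer can hold only one, while an assembly holds many side by side. We are therefore measuring clustered proline-rich regions.

What else could give that signal? The obvious candidate is leftover inoculum, since fibrils can persist on and inside neurons for ten days. But K18 starts at residue 244, just after the proline-rich region, so it lacks the epitope. If the neurons assembled nothing new, even a large residue of K18 would leave seeded wells reading like unseeded ones. A little endogenous tau might simply stick to the seeds, but that should be small beside ten days of templated growth. Basal assemblies and assay background come out in the subtraction.

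Could we miss real assembly? Young cortical neurons make mostly three-repeat tau, which K18 seeds poorly, and P301S is present only when exon 10 is included. Here, though, IVS10+16 increases exon 10 inclusion, supplying the mutant four-repeat substrate we need. The proline-rich region also stays in the flexible coat outside the fibril core, so it should remain largely accessible. Excess monomer could soak up antibody, but matching protein and diluting into the linear range addresses that.

So we should expect the seeded-minus-unseeded signal to be roughly proportional to the true increase in endogenous assembled tau per unit of lysate protein, with no direct contribution from the added fibrils. It is a relative measure, since oligomers and long fibrils needn't give identical signal per molecule, and the design is sound for that purpose.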